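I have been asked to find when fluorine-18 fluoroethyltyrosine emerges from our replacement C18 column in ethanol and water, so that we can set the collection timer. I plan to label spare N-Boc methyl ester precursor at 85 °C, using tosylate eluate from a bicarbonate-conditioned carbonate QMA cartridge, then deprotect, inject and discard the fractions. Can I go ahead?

Heating with base can change more of a molecule than intended, and I recognize this combination. The methyl ester nearly racemizes, probably by losing its alpha proton. Tosylate offers little protection, and bicarbonate adds basicity. For an imaging dose, I would want the N-trityl tert-butyl ester.

But the new form can mislead me only if my measurement distinguishes it. With one stereocenter, I will have just two mirror images, and these have identical retention on an achiral column in achiral solvent. Any ratio gives the same time, and nobody will use the material. I will run the spare precursor as written and set the timer from the product peak.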